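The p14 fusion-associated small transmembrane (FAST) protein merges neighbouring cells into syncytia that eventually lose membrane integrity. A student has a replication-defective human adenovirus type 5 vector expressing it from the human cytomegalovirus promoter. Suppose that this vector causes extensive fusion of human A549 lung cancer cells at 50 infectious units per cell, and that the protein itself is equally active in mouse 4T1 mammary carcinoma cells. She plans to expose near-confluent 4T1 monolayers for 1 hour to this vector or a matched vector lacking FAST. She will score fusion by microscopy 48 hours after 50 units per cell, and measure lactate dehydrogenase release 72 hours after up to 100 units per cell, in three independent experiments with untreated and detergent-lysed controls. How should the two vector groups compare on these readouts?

I first need to know how much p14 each cell will make, since equal protein activity says nothing about delivery. Adenovirus 5 attaches mainly through the coxsackievirus and adenovirus receptor, which A549 cells display well and 4T1 cells express poorly. A one-hour exposure gives inefficient entry routes little time, and the human cytomegalovirus promoter can also be weaker in mouse cells. The vector cannot replicate to compensate.

As a rough estimate, I would allow a ten- to hundredfold expression deficit. That makes 50 units per cell resemble 0.5 to 5 in A549, and doubling the dose hardly closes the gap. Could a few expressing cells recruit their neighbours anyway? They could, but fusion needs sufficient p14 in the membrane, and both cell division and fusion dilute it. Enzyme release then requires substantial syncytial death, against rising background from three days of overgrowth.

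I therefore expect the groups to look much alike, with few or no additional syncytia at 48 hours and little or no extra lactate dehydrogenase release at 72 hours. Detergent controls would not expose the delivery failure. She should titrate a matched reporter vector, confirm p14 expression alongside A549 cells, and try several hundred to roughly 1,000 units per cell with dose-matched control vector.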